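Enzymes that share chemistry often share inhibitors. When two such enzymes influence one measurement, the difference between treated and untreated samples combines their contributions, whatever the bottle's label says.

Aminooxyacetate, for example, attacks a cofactor in an enzyme that makes hydrogen sulfide. Bacterial cultures given it can nevertheless release more gas, probably because sulfide-consuming enzymes use that cofactor too, while other producers keep working. Gene deletions offer an independent test of the interpretation.

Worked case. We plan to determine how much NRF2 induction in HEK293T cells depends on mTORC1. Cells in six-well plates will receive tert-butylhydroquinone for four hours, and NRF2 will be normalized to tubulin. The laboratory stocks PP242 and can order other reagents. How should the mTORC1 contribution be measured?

The convenient choice, PP242, occupies an ATP-binding site, a feature that kinases share much as the sulfide enzymes share their cofactor. There the hidden enzyme probably opposes the output, reversing the result. Here a hidden target that supports NRF2 would exaggerate mTORC1's contribution. No such target has been identified, so there is no obvious second gene to delete.

PP242 can block induction in these cells although Torin1, rapamycin and starvation spare it. The block is therefore probably off-target, and NRF2's short half-life is no proof of dependence on mTORC1. Evidence is thin and laboratories disagree, so test it directly.

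Run vehicle, PP242, Torin1 (initially 250 nM), rapamycin (20–100 nM) and serum and amino acid deprivation. For each, subtract NRF2 without activator from NRF2 with it, and compare with vehicle. Match PP242 and Torin1 on phospho-S6K and phospho-4E-BP1. Rapamycin cannot decide alone, because it spares much 4E-BP1 phosphorylation. Proceed to genetics, and then mechanism, only if both active-site inhibitors reduce induction.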